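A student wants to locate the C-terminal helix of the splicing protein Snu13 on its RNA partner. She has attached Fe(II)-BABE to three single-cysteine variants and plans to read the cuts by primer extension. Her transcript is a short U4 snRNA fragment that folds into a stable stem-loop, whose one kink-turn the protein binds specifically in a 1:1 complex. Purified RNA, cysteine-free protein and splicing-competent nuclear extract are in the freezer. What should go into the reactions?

Start with what produces a band. Radicals react close to the iron that generates them, so the intensity at a nucleotide is approximately

I = B + q(S + N).

Here B is background, S is cleavage by correctly bound protein, N is cleavage by protein bound elsewhere, and q is the fraction of radicals escaping scavengers. A control without tethered iron estimates B, giving

R = I/B = 1 + q(S + N)/B.

Extract brings scavengers and lowers q, so it must offer something in return. When a loosely specific protein meets unstructured pre-mRNA, weak sites abound and N is large. Dilute nuclear extract can then clarify the map, probably because its proteins cover those sites.

This transcript, however, is stably folded and binds one protein at one specific site. N is already small, leaving extract little to suppress. Use purified components as usual.

Fold the RNA, bind the conjugate and chill. Add fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%, cleave for 10 minutes on ice, quench and perform primer extension. Normalize lanes to invariant bands and calculate R against mock-conjugated cysteine-free protein. Values of at least 2 mark strong cuts.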